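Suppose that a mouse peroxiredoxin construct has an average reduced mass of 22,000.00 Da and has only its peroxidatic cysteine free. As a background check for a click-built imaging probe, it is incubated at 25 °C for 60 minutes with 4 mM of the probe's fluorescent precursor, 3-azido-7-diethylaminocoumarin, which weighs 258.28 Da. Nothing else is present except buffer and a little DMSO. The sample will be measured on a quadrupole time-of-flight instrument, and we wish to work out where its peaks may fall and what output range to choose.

Follow a protein molecule from the tube to the detector. If it escapes reaction, it arrives at 22,000.00 Da. Stopping there assumes that azides need copper and an alkyne, yet a thiol this reactive can attack a millimolar azidocoumarin directly within the hour.

That attack produces a sulfenamide and one molecule of nitrogen. Conservation of mass gives

adduct = protein + azide − nitrogen = 22,000.00 + 258.28 − 28.01 = 22,230.27 Da.

A molecule may instead reach the detector one sulfur atom lighter than the parent, which gives

sulfur-loss species = 22,000.00 − 32.06 = 21,967.94 Da.

Losing hydrogen sulfide to form dehydroalanine would give 21,965.92 Da, a separate assignment. An output range of 21,800 to 22,500 Da covers all of these, whereas one starting at the parent would hide the sulfur loss.

How the sulfur leaves is unknown. If the adduct fragments in the gas phase, softer source conditions should raise 22,230.27 at the expense of 21,967.94, and both peaks then represent modified protein. The arithmetic fixes positions only, and the evidence is too limited to supply intensities. Obtain those from a time course, with vehicle-only and thiol-blocked controls.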